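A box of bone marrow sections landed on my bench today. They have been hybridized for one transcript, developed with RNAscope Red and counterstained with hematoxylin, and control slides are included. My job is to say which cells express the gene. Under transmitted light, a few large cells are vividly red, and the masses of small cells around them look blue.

I cannot call those blue cells negative yet. Crowded, dark nuclei conceal red dots, so scoring by transmitted light would favor strong expressers and probably undercount the rest. Because the precipitate fluoresces, I can photograph the same fields through a TRITC/Cy3 filter without restaining. I will overlay each pair, taking cell outlines from brightfield and dot counts from fluorescence. My threshold will come from the negative probe at identical settings. A cell gets recorded as "not detected" only if it falls below that threshold and the positive control shows preserved RNA.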